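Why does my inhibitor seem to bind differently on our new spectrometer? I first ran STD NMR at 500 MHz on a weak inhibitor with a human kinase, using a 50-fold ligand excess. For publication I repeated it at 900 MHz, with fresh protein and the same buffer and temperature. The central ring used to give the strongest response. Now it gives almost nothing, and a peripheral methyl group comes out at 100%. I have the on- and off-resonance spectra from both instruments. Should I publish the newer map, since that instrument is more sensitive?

The telling detail is that your strongest signal disappeared when the field went up. Exchange between free and bound ligand adds a linewidth of roughly pΔω²/(πk) in fast exchange, where p is the bound ligand fraction, Δω is the binding shift in radians per second, and k is the exchange rate. Going from 500 to 900 MHz can therefore triple the added width. A ring inside the pocket may broaden until its STD is undetectable, even at your excess. Normalization then hands 100% to whatever survives.

Check this before publishing either map.

1. Record the inhibitor alone at each field, with matching buffer and temperature. Mark any signals that are already broad as undetermined.
2. Overlay each reference with the corresponding off-resonance spectrum, and compare the width and height of every assigned signal. This is the decisive step. Include a spectrum without a relaxation filter, since filters suppress broad lines further.
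3. Where there is no marked selective broadening, calculate STD = (I_off − I_on)/I_off and normalize to the strongest proton. Initial build-up slopes reduce longitudinal relaxation bias, but cannot restore a missing peak.
4. Where particular protons broaden severely only with kinase, drop the percentage map. Label those protons as probably involved, with unmeasurable STD, and separately mark surviving protons with clear STD.
5. Read the two markings together. A broadened ring and a responding methyl probably both participate. Reserve "no contact detected" for sharp signals without STD.
6. Compare percentages only if both datasets pass the overlay check. Otherwise, compare them qualitatively.

Exchange is still an inference, particularly as you changed protein batches. Run one tube at both fields, then add a competitor or more inhibitor, which should sharpen the affected lines. If everything broadens equally, investigate shimming, viscosity or aggregation. Broadening alone gives neither a distance nor an affinity.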